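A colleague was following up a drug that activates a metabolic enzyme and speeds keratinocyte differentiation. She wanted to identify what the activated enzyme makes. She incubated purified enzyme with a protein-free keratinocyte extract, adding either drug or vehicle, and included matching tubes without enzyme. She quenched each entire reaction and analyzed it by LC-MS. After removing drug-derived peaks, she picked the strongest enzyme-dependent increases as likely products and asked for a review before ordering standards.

Her selection is sound, and she should place the order. Picking only increases would be risky if she were searching extracts of living cells for a metabolite that mimics the drug. Cells can export an active compound, so its level drops in the pellet while it remains too dilute to be picked up in the medium. They also mount many irrelevant responses, which a related inactive drug helps to sort out.

Here, a single purified enzyme acted in a tube, and the whole reaction was analyzed. There is no second compartment into which a product could disappear, and no cellular response to untangle. A stable product accumulates, while compounds that decline in an enzyme-dependent way are probable substrates. Her tubes without enzyme already account for spontaneous chemistry.

She should group adducts and isotope peaks, then match retention times and fragmentation spectra to the standards. Finally, she should incubate the enzyme with each suspected substrate and confirm that the expected product builds up over time, and does so faster with the drug.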